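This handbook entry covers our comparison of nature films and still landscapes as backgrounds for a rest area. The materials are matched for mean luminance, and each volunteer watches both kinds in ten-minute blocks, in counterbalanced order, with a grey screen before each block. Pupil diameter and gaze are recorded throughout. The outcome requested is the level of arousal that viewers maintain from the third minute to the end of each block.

Use the usual late average. Dropping the start of a trace is a mistake when the question covers the response evoked by an image's appearance, because categories can diverge within roughly half a second and a short constriction may be over before scoring begins. The outcome here is arousal maintained minutes later. A transient at block onset is no part of that quantity, so excluding it loses nothing that was asked for.

1. Fix the window at 120 to 600 seconds for both backgrounds before looking at the results. This matches the requested outcome and prevents the data from steering the choice.
2. Keep room lighting, viewing distance and screen settings constant. Confirm that the luminance match holds within the scored period, since a film that darkens will widen the pupil regardless of arousal.
3. Remove blinks and the distorted samples around them, applying one missing-data limit to all blocks. Record how much is lost, because drowsy viewers close their eyes more often.
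4. Take the baseline from the last ten seconds of grey screen, once the pupil has settled. Averaging several seconds reduces the influence of spontaneous fluctuations.
5. Calculate each block's score as mean diameter in the window minus baseline. This removes differences in starting size.
6. Subtract each volunteer's landscape score from their film score, and report the average difference with a paired confidence interval. Volunteers are the independent units, as neighbouring samples are strongly correlated.
7. Examine raw diameter and gaze position. A pupil close to 8 mm can barely dilate further, and looking away from the centre can distort its measured size.
8. Display the entire time course alongside the scores, because a steady level and a gradual decline can share a mean. Remember when interpreting it that the backgrounds may also differ in contrast, which can affect pupil size.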